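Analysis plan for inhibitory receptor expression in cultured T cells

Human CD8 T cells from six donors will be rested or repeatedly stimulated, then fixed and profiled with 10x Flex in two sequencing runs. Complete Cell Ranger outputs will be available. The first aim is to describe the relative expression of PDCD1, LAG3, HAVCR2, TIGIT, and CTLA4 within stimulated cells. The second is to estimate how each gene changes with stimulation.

A ranking taken straight from gene totals could mistake better detection for higher expression. Flex sums about three probe pairs for most genes, yet one or two commonly carry the signal, and the weakest may trail by more than two orders of magnitude. Equally abundant receptors could therefore appear about threefold apart. We will examine individual probes before interpreting the first aim.

**Probe assessment.** Raw probe-by-barcode matrices will be limited to cells passing quality control. Each probe's mean will include zero counts and will pool donors, runs, and conditions, so that selection favors neither culture condition. We will define r as the probe's mean divided by the highest probe mean for its gene. Contribution plots will instead divide by the sum of the gene's probe means.

**Selection.** Probes with r below 0.2 will be excluded. Because this threshold is heuristic, we will inspect the distribution of r and repeat the analysis at 0.1 and 0.3. Barely detected genes will be flagged as having unreliable ratios. We will report the fraction retained. Around two thirds is a tentative expectation and will not serve as a target. Both runs will share one probe list to avoid introducing a batch effect.

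**Aggregation.** Each cell's value for a gene will equal its summed retained counts divided by the number of retained probes. Normalization will follow.

**Verification.** For each receptor, we will check that the dominant probe marks the expected T-cell populations, since high counts might be off-target. Excluded probes will be examined for signal confined to rare subsets.

**Interpretation.** An accuracy gain from this procedure has not been demonstrated, so rankings will be reported alongside those from default sums. Orderings that disagree will be called inconclusive, and no value will be treated as absolute abundance. The second aim will use default sums, because stable probe efficiency largely cancels within a gene and our pseudobulk model requires integers.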